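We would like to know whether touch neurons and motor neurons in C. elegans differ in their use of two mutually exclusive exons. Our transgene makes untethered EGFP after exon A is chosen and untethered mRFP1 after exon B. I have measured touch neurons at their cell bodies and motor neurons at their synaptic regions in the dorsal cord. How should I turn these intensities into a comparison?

Start by measuring the motor neuron cell bodies too, because cell type and location currently change together. In fly larval motor neurons, diffusible reporters can show a stronger preference for the leading exon at terminals than at somata. This rests on one gene and may not hold in worms, but you cannot assume a uniform ratio.

Then generate a second strain in which A is red and B is green. Image both strains under the same conditions, avoiding mRFP1 aggregates. For each cell class and location, the geometric mean of the first strain's red/green and the second's green/red gives molar B:A, since unequal detection cancels. Compare the classes soma to soma.

To learn whether worms show the shift, divide synaptic B/A by somatic B/A in each animal's motor neurons and take log2. Test each strain against zero in both directions. A departure in the same direction in both strains follows the exon, while opposing departures implicate the fluorophores. Confirm any shift with sparser labeling and different background estimates, and verify absolute exon use with endogenous RNA.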